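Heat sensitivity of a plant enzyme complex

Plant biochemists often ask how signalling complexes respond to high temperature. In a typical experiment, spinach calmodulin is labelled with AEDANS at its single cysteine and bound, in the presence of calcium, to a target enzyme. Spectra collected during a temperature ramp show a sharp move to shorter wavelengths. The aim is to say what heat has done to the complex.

Most people would first try explaining the shift as burial in denatured enzyme. Yet a liberated subunit can be bluer than a bound one, as AEDANS-labelled myosin light chain can be. Whether calmodulin behaves this way must be measured. Record its spectrum with and without enzyme before heating, at the same free calcium concentration, and then put calmodulin alone through the ramp. If it is bluer alone and shows no transition, dissociation is a likely explanation. If it is identical or redder, dissociation by itself cannot produce the shift.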